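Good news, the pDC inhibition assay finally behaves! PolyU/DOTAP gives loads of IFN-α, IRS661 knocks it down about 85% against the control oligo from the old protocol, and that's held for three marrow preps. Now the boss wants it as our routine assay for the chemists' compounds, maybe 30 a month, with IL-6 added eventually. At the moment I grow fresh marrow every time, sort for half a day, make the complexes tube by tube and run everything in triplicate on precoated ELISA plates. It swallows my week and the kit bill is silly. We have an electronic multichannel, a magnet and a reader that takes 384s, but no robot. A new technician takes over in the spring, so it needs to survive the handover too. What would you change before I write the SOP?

I'd drop the sort first, then the fresh marrow and precoated plates.

1. Use unsorted day 8 or 9 Flt3L cultures at about 200,000 cells per 96-well, since pDCs supply most of the IFN-α. If the signal is poor, use magnetic negative selection.
2. Freeze a large pooled marrow bank and start cultures from vials. Marrow tolerates freezing better than mature pDCs.
3. Make one polyU/DOTAP master mix per run, fixing the ratio, buffer and standing time, and dispense by multichannel.
4. Coat your own 384-well ELISAs with matched antibody pairs at about 25 µL per well. If washing is the bottleneck, price a no-wash assay your reader supports.
5. Batch compounds fortnightly, in duplicate at two concentrations, with a viability readout. Save full curves and a CpG counterscreen for hits.
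6. Put unstimulated, stimulated vehicle, IRS661 and control oligo wells on every plate. Normalize to vehicle at matched DMSO, and set pass criteria, such as Z′ above 0.5.
7. If your old control is the conventional 15-mer, switch to an equimolar, fully phosphorothioated scramble of IRS661. The 15-mer can induce IL-6 and some IFN-α by itself in mouse pDCs, even while looking neutral on polyU-driven IFN-α.

Before finalizing, compare old and new methods on three preps, looking for similar IRS661 potency. Try IL-6 now too, including each oligo without polyU. A scramble isn't guaranteed inert, so check that both cytokines stay at baseline with medium or DOTAP alone and match vehicle with polyU. Other cells in unsorted cultures also make IL-6, so that readout may need enrichment.

Reserve your serum and Flt3L lots, freeze spare supernatants, and have a colleague run the draft unaided before spring.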